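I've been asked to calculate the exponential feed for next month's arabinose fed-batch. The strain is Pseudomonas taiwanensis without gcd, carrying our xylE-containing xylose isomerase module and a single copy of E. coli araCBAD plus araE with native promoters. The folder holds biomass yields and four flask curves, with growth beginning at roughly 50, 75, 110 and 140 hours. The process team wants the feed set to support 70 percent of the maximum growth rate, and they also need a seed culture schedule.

My feed follows F(t) = F0 exp(0.7 μmax t), so any error in μmax compounds. I could average these slopes, but starts spread over days suggest mutants. A fresh seed vial might barely grow while the pump piles up sugar.

I suspect araE first. In this background, even one natively controlled copy can hurt, and araCBAD alone supports good growth. More transport could make things worse. Other labs' findings are mixed, so I need to check our strain.

I'll streak the four cultures, retest colonies on arabinose and sequence the cassette in the prompt growers. Independent stops or frameshifts in araE would support removal. A missense change would need a deletion test to show whether the gene is still required.

Meanwhile, I'll put araCBAD with its divergent promoter region into the unevolved xylose parent. I'll follow independent clones on arabinose and glucose for up to a week, recording lag and the slope of ln(OD) separately. If both match the isolates, I'll base the feed and seed schedule on that rebuilt strain and remeasure its yield. Until then, I have no dependable μmax to give the team.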